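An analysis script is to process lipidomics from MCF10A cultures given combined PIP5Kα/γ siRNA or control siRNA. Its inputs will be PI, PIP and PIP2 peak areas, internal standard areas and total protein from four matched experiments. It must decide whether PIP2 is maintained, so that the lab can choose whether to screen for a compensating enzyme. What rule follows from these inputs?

Scripts usually treat flat PIP2/PI as maintenance, but equal losses per cell cancel. Since corrected signal equals cell number times content per cell, the true PIP2 fold change equals the ratio's fold change times that of PI per cell.

This knockdown lowers measured PI. Samples might contain less PI per cell or fewer cells.

First calculate PI/standard and its knockdown-to-control confidence interval. Allow a maintenance call only if that interval excludes a verdict-changing shift. Protein is too imprecise here for changes near 20%, so otherwise return "undetermined", postpone the screen, and schedule acute inhibition with a fresh PI check.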